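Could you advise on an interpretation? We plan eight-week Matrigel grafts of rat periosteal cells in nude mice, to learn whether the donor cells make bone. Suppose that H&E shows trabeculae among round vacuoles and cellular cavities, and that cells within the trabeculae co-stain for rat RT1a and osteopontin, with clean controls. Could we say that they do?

Your description includes shapes that are easily misnamed, since different materials can leave the same outline. In these grafts, vacuoles that are probably residual gel get called fat, and inflammatory infiltrate gets called marrow. Either could be present in yours.

However, those mistakes affect a conclusion only if it rests on the vacuoles or cavities. Yours rests on the trabeculae, where morphology and osteopontin identify bone and RT1a identifies the donor. Whether every hole held fat or none did, that evidence would stand.

So yes, go ahead with the planned staining. With that result, you can report donor-derived bone without further work on the spaces.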